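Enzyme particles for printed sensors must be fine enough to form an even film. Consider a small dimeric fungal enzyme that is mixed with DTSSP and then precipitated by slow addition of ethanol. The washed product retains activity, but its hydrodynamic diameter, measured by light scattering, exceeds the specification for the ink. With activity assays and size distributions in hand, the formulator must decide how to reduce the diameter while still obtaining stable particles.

The first adjustment is to separate assembly from fixation. Desolvate the enzyme without crosslinker, collect the particles by centrifugation, sonicate them into amine-free aqueous buffer, and only then add DTSSP. Increasing the early dose to arrest growth can enlarge particles instead, probably because it permanently joins clusters crowded together by ethanol. Evidence for this behavior is limited to one protein, so confirm it by sizing both preparations in the same buffer. If protein recovery shows that unfixed cores redissolve, retain the minimum early dose needed to preserve them.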